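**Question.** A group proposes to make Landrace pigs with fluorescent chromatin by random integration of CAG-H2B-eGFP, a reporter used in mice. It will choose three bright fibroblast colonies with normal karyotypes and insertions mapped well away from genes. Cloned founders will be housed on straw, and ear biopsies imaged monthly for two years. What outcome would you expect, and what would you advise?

**Model answer.** Disruption of a gene at the insertion site is the standard concern, but the mapping makes it unlikely.

More important is that all three colonies are chosen to make large amounts of a protein that takes part in normal cell function. Harm caused by a product follows it wherever its gene sits, and may depend on species and length of exposure. Here the product is a histone fusion, so neither good growth in culture nor tolerance in mice establishes that a pig can carry it for two years.

I would expect bright nuclei and normal newborns, inviting a premature claim of success. However, such pigs are known to develop hind limb lameness, tremor and ataxia at three to five months, severe enough to require euthanasia. Most of the biopsy series would then be lost. Excess fusion protein is the probable explanation, although it is unproven.

The group should instead insert IRES-H2B-eGFP, without a promoter, into the ACTB 3′ untranslated region. This yields about half the brightness, ample for imaging, and healthy, fertile animals. It should clone from verified heterozygous colonies with uniform signal, and assess gait well past five months before expanding the line.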